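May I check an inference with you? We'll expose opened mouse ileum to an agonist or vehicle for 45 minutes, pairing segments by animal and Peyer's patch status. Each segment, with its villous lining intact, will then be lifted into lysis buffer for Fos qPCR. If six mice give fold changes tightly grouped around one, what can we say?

Moving a specimen before measuring it can create a false negative, provided that something important fails to make the trip. Large bundles of the protein vimentin barely appear on electron microscope grids, probably because they don't stay stuck. With ileum, the equivalent arises overnight: villi fall off, sometimes taking the whole detectable response, and need their own RNA extraction.

Your incubation is brief, though, and the lining is still in place at harvest. The villi will enter the tube with the segment, and your pairing already covers differences associated with patches.

Lyse the segments as you intended. Report the fold change with its confidence interval, and conclude that this dose produces no detectable change in whole-segment Fos mRNA at 45 minutes.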